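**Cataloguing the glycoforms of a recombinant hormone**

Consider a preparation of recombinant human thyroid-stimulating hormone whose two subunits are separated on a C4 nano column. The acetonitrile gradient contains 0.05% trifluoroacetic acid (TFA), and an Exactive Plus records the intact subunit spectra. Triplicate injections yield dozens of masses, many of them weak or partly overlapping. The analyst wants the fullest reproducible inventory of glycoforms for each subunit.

Such a mass list usually includes TFA adducts, which both inflate the inventory and weaken its real members. Because the binding is noncovalent, in-source collision-induced dissociation seems the natural cure. Yet adduct levels of around a third can persist at the full 100 V. All Ion Fragmentation (AIF) at only 10 eV can lower them roughly tenfold. The two numbers are not comparable, as AIF operates in the nitrogen-filled collision cell, where energy transfer may be more effective.

Method development proceeds in six steps.

1. **Establish references.** Select glycoforms of high, middle and low abundance. Add together the top three isotope peaks in each one's top three charge states.
2. **Quantify satellites.** Make the same sums at m/z offsets of n × 113.993/z, with charge z and n from 1 to 3. Record unadducted intensity and the adducted-to-unadducted ratio over three injections.
3. **Apply AIF at minimum energy.** This is the most valuable change and may be enough when TFA is indispensable.
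4. **Replace the acid if resolution allows.** With AIF, 0.05% difluoroacetic acid (DFA) leaves few detectable adducts, although subunits elute earlier and may overlap. Replacement must be complete, since halved or blended TFA still forms adducts. Using 0.1% DFA recovers separation but sacrifices weak forms. Reselect charge states, which rise by about one, and measure satellites at n × 96.002/z.
5. **Compare conditions.** Prefer the one yielding the most clean, non-overlapping glycoform isotope patterns above a constant threshold, such as 10,000, in every injection.
6. **Exclude damage.** Look for greater loss of sialic acid, 291.095 Da, with AIF than without. A stable charge distribution alone is insufficient.

These expectations rest on a small evidence base. In-source dissociation succeeds on some systems, and a paired on/off test will show its value locally. Compositions inferred from intact masses remain provisional.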